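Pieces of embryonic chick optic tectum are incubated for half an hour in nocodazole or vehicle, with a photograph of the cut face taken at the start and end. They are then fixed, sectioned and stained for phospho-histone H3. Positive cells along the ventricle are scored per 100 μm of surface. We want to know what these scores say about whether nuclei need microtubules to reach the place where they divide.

N mitoses along length L give density D = N/L. Microtubule loss can thin the wall and stretch its apical surface to sL, so the same mitoses now give D/s. With s around 1.2–1.3, density falls roughly 20% through geometry alone.

Multiplying by s undoes this. Trace the surface between identical landmarks in both photographs, then calculate:

s = (treated after/before length) ÷ (vehicle after/before length)

Corrected density = s × treated density

Interpret only the remaining difference from vehicle. Reports of this stretching are mixed, so measure s in your own tectum.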